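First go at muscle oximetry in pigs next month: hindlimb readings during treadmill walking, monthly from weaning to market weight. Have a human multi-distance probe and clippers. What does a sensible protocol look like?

I'd record from biceps femoris during short, steady walks and measure the overlying fat by ultrasound at every visit, since fattening can masquerade as a change in muscle oxygenation.

1. Train with food rewards for one to two weeks, allowing a few days to settle after weaning. Check that the treadmill will take a 120 kg pig.
2. Clip and clean the site, avoiding pigmented patches if they leave too little light, and locate it proportionally between hip and stifle.
3. Aim for a longest separation of 20 to 25 mm in weaners and 35 to 40 mm later, at least twice the depth to muscle. Check now that your probe sits flat on a weaner.
4. Attach it with adhesive and an opaque cover, running the cable overhead beyond chewing range. Avoid sedation, which alters perfusion.
5. Record three minutes standing, five walking and five recovering. Start around 2 km/h and adjust to a comfortable walk for their size.
6. Analyse the final walking minute's change from baseline and the recovery half-time, using video to exclude stumbles. Even if short and long separations agree on saturation, fat may be blunting both. How much is uncertain in pigs, so plot the change against fat thickness within each age.

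Keep the room around 18°C for finishers and warmer for weaners, and stop for open-mouth breathing, blotchy skin, trembling or lameness. Pilot two pigs on two days to check repeatability. If motion swamps the signal, use the first few seconds of brief standing pauses.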